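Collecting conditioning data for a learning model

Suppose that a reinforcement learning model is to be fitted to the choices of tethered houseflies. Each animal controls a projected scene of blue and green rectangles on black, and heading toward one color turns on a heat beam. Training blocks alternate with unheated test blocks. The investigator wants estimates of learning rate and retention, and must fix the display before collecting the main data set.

Choose the elevation of the rectangles by experiment. In Drosophila conditioned on black, color memory peaks with patterns roughly 20° above eye level and all but disappears at eye level or 20° below. Flies trained on low bars still escape the heat, and spontaneous discrimination looks much the same across heights, so neither check validates a display. If houseflies behave similarly, a model fitted to data from an eye-level display would assign poor retention to capable animals.

A different species viewing a projector could have a different optimum, so proceed as follows.

1. Level every head to 0° under an eyepiece scale, with the clamp in its working orientation. In Drosophila, an upward tilt of 20° weakens memory even for well-placed bars.
2. Train interleaved groups on identical rectangles, 40° wide by 20° high, centered at 0° or +20°.
3. Compare preferences in the unheated blocks.
4. If neither group remembers, cover −20° to +30° in 10° steps, using separate animals for each.

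Repeat the best condition with new houseflies, and collect the model's data at the elevation so confirmed.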